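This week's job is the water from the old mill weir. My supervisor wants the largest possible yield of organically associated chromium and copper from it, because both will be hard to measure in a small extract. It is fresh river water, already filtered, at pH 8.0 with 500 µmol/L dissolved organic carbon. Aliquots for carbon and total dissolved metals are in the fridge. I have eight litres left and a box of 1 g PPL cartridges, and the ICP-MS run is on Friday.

Before loading, I must take the filtrate to a measured pH of 2 with trace-metal-grade HCl. Keeping it at pH 8 feels gentler, but the charged ligands would mostly wash through, metals included. Protonating them retains about fourfold more carbon, so even with copper per carbon halved I should get double the copper. Chromium should rise by tens of times.

After conditioning with methanol and 0.01 M HCl, I'll slowly load a litre per cartridge, rinse with two cartridge volumes of the dilute acid and dry under nitrogen. I'll elute with at least 5 mL methanol and weigh it. A fully evaporated aliquot then goes into 1 M nitric acid with rhodium, with 10–15 minutes of sonication.

Those gains may not hold in every river, so I'll leave three litres unacidified as replicates for comparison. Blanks matter especially for chromium, and an inorganic chromium(VI) spike will help show whether acid is creating some of the signal. I'll record the results as PPL-extractable metal at pH 2, without claiming that native complexes survived.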